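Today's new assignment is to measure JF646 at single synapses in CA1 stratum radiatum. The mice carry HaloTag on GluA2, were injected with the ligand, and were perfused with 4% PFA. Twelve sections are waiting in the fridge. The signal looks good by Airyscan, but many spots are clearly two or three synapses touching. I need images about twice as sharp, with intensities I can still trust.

Doubling the tissue's size will do it, and the important choice is to omit softening. Digestion or hot SDS could free the receptor from the gel and take my dye along.

I'll keep the recipe together, starting with 1 hour in 0.033 mg/ml acryloyl-X in PBS. Next come 30 minutes of shaking on ice in PBS with acrylamide (2.7 M), sodium acrylate (0.2 M), bis-acrylamide (0.2 mg/ml), APS and TEMED (2 mg/ml each), and 4-hydroxy-TEMPO (20 µg/ml). After 1 hour in a chamber at 37°C, the trimmed gel goes directly through three 1-hour washes in pure water. Water shouldn't overshoot, because intact sections in this gel only reach about twofold. PBS would leave them too small.

Experience with water varies between labs, so eleven sections stay in the fridge until I've checked the first for cracks, landmark expansion and total background-subtracted fluorescence in matched regions. Eightfold dimmer voxels would just reflect dilution. Then I'll mount the gels flat, take Airyscan stacks and sum each segmented synapse's signal above local background.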